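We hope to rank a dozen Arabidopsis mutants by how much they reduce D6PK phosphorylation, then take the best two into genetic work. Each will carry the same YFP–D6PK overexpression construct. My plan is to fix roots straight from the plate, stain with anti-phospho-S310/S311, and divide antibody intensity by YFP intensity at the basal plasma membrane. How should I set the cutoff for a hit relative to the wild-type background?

Change the assay before choosing a cutoff. This antibody leaves wild-type D6PK unstained at the membrane, even though it stains the aspartate mimic there, so you would be ranking background.

Treat every line with 10 µM brefeldin A for 30 minutes, which gives internal staining in wild type. Include mock samples and treated d6pk d6pkl1 d6pkl2 roots, which should gain nothing. Measure antibody relative to internalized YFP, since altered trafficking could also lower staining. Shortlist mutants that internalize the tag but stain weakly, describing them as having reduced signal after treatment.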